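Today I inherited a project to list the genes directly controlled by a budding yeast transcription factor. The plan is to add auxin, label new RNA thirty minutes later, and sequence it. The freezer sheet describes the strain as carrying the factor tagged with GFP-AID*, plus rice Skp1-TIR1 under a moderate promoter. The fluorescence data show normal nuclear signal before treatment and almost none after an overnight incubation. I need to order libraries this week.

The Skp1 fusion sits badly with a thirty-minute sample. I might have assumed that tethering speeds things up, as the fission yeast precedent suggests, but in S. cerevisiae it can make nuclear clearance take about two hours. The overnight reading tells me nothing about that interval. If much of the factor remains, real targets will look unresponsive, and simply waiting longer will admit indirect effects.

I will therefore put plain TIR1 into the tagged parent under the same promoter. It may clear the factor in about twenty minutes, at the cost of roughly a third of the starting amount. The evidence is limited to reporters, so I need my own curves before ordering anything.

I will give both receptor strains and the parent 1 mM NAA in early log phase and follow background-subtracted F(t)/F(0) every five minutes. From untreated cells I will calculate leak = 1 − F(receptor)/F(no receptor). If plain TIR1 meets the deadline and leaves uninduced transcription close to that of untagged cells, I will sequence that strain.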